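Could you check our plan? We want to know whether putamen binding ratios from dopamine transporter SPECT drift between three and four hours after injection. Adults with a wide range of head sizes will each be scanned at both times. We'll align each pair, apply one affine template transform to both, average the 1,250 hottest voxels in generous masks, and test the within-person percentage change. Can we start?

Yes, although mixed head sizes with a fixed count did make me pause. An unrelated property can creep into a reading, as surface charge does when a hovering pipette measures height. In SPECT, striatal volume scales as intracranial volume^0.4, so affine registration gives small heads oversized striata and inflated ratios. Comparisons between people therefore call for a count scaled by the registration determinant to the power 0.6.

That false difference requires the compared scans to differ in scaling. Yours share a head and a transform, so the count covers the same fraction of striatum at both times. Keep your 1,250 voxels and run the paired analysis as planned.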